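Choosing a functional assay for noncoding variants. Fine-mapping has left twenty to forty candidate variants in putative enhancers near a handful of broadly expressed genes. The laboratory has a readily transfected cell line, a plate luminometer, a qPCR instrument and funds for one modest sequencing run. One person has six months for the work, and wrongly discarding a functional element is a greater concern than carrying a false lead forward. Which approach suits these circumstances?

I would use arrayed CRISPR interference (CRISPRi) with a qPCR readout, followed by allele-specific luciferase assays. Broadly expressed genes should be measurable in your line, and CRISPRi tests each element in its own chromatin while identifying its target. A reporter screen alone could discard enhancers that need their native promoter or surroundings.

1. Spend the first month confirming expression, checking public accessibility and H3K27ac data for your line, and establishing dCas9-KRAB. Group variants within about 1 kb into one element, since CRISPRi will not separate them. Aim for at least 70% knockdown with promoter guides, selecting transfected cells if necessary.

2. In months two and three, test a pool of three or four guides per element alongside non-targeting and promoter controls. Measure nearby genes after four to five days in at least three independent transfections, using two reference genes. Where PolyASite shows alternative 3′ UTRs, which are common in broadly expressed genes, add an amplicon for the long form and compare it with total mRNA. Some enhancers shift poly(A) site use while barely changing the total, although how often is unclear. Interpret elements close to promoters or inside the target gene cautiously, because repression there can be direct.

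3. In months four and five, retest hits with individual guides, using a lenient threshold such as a consistent 15 to 20% change. Compare both alleles of these elements, and of negatives with strong genetic support, as roughly 500 bp fragments in a minimal-promoter luciferase vector. If an element shifts the isoform ratio, use the native promoter and compare the vector's SV40 poly(A) site with the gene's proximal site in its place, since the efficient SV40 site hides gains in cleavage. Normalise to Renilla and use two DNA preparations per allele, since preparation differences can mimic allelic effects.

4. Keep the last month for repeats. The sequencing run is best spent early on ATAC-seq if your line lacks chromatin data, or otherwise on RNA-seq of the strongest hits.

Carry forward anything positive in either assay, and class negatives in closed chromatin as untested, since broadly expressed genes can still have tissue-specific enhancers.

If CRISPRi is not working by week six, switch to luciferase for all candidates, as 40 to 80 constructs is manageable. A massively parallel reporter assay becomes worthwhile with hundreds of variants, but here it would stake everything on one run while sharing the blind spots of other reporters.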